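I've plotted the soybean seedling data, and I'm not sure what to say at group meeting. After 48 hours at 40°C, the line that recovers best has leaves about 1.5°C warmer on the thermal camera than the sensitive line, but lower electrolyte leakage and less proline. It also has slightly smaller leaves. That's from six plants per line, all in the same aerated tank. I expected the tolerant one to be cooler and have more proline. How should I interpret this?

I'd say that the better line seems to cope with hot leaves rather than avoid heating. Lower leakage despite warmer leaves suggests less membrane damage, and it agrees with the recovery data, which is your most direct evidence.

The warmth most likely reflects lower transpiration through less open stomata. That could itself be protective, since shoots can dehydrate during prolonged heat even with roots in solution, though you'd need to check that in your soybeans. Smaller leaves wouldn't explain the warmth, since they usually sit closer to air temperature, unless your leaves were cooler than the air, when that could contribute. Position under the lamps or in the airflow could also produce 1.5°C, so check whether the lines were grouped.

Lower proline isn't a contradiction. Proline often tracks how stressed or dehydrated a leaf is, so the sensitive line may simply be suffering more. If you expressed it per fresh weight, water loss alone could inflate that line's value.

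Show all six points per line and call it preliminary. Sharing a tank makes the comparison fair, but it's still one run, and without unheated values you can't separate heat responses from baseline differences.

Next, I'd repeat it in at least three tanks per temperature with the lines interspersed, measuring stomatal conductance, relative water content and proline per dry weight. Lower conductance with better hydration would point to water conservation, as would an advantage that shrinks in near-saturated air. If the advantage persists at high humidity, where leaf temperatures converge and water loss is small, cellular tolerance is the stronger explanation. Both can contribute.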